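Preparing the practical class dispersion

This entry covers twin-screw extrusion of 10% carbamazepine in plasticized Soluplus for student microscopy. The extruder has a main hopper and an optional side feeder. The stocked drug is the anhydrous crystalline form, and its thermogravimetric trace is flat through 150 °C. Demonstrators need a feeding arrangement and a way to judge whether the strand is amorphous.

1. Check the starting form. Separate feeding into cooled melt helps when a hydrate becomes disordered on drying and would recrystallize before the polymer softens. This stock is anhydrous, so it has no such disorder to capture.
2. Preblend everything and use the main hopper, because this gives a uniform feed.
3. Knead with the normal hot profile, within the drug's stability limits, because these crystals need heat and mixing to dissolve.
4. Examine the strand under polarized light, since diffraction misses traces. Increase mixing or temperature if any remain.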